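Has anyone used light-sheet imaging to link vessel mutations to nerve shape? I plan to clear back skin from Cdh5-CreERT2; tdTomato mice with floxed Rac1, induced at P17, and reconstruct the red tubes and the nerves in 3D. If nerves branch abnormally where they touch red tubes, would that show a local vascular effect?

The natural first move is to segment every red tube as a vessel, but some will be nerve sheaths. This driver recombines in back skin perineurium too, so your closest contacts may be nerves inside their own mutant covering. Define vessels by CD31, and ascribe abnormal branching to "Cdh5-expressing cells". Then check sorted, labeled non-endothelial cells for Rac1 expression and loss. If they lack expression or keep the gene, credit endothelium. If they express and lose it, repeat with an endothelial driver that demonstrably spares them.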